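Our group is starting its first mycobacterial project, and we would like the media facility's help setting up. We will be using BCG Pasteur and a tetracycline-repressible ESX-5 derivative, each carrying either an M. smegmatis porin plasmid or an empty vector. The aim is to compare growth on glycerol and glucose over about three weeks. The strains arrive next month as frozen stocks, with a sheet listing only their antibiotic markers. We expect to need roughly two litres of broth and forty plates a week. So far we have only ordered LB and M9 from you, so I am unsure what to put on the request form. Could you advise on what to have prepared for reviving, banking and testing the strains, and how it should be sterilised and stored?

Please request Middlebrook 7H9 broth and 7H10 agar for revival and banking, plus a separate defined base for the carbon comparison. Standard ADC and OADC enrichments contain glucose, and oleate and Tween 80 also supply carbon, so routine medium would confound your experiment.

Put these on the form:

- Routine broth is 7H9 with 0.2% glycerol, 10% ADC and 0.05% Tween 80.
- Plates are 7H10 with 0.5% glycerol and 10% OADC. Forty need 1.2 litres, poured at 30 mL to withstand three to four weeks bagged at 37°C.
- Test medium is 7H9 base made from ingredients without copper or zinc, keeping 40 mg/L ferric ammonium citrate, with 0.025% tyloxapol. Request versions with 0.2% glycerol, 0.2% glucose and neither, since glutamate and citrate may support background growth. Growth may be slower than usual. If it is poor, add 0.085% NaCl and 0.5% fatty-acid-free BSA.
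- Freezing medium is routine broth with 15% glycerol. Bank ten to twenty mid-log vials per strain at -80°C, at the earliest passage.

Either the copper or the zinc in ordinary 7H9 can inhibit a porin-carrying ESX-5 knockdown of M. tuberculosis, even unrepressed, while wild type with the porin grows normally. This is unconfirmed in BCG, so request separate CuSO₄·5H₂O and ZnSO₄·7H₂O stocks and add each back alone at 1 mg/L in a pilot.

Bases should be autoclaved at 121°C according to the recipe and cooled to about 50°C before adding sterile enrichment and antibiotics. Filter-sterilise glucose, BSA, metal and detergent stocks. Store complete media dark at 4°C and use within a month, ideally two weeks with antibiotics.

Order anhydrotetracycline (ATc) separately, keep it dark at -20°C and add it at use, typically at 100 ng/mL. Wrap cultures in foil and replenish every three to four days. Leave it out for revival and banking, because repression selects for escape mutants.

Send us the marker sheet, and ask the supplying lab to confirm antibiotic and ATc doses. Kanamycin at 25 µg/mL and hygromycin at 50 µg/mL are typical. Arrange biosafety approval now too, as BCG is usually handled at containment level 2.

Revival takes two to three weeks, so start with one litre of routine broth and twenty plates, divided by selection, before beginning the weekly order. Wash cells twice in test base before inoculating the comparison to remove carried-over carbon.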